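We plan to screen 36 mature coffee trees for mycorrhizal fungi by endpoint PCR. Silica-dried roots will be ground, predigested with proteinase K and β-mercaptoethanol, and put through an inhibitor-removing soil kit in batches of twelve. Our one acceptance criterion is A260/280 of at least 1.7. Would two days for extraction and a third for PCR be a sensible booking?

Your timetable depends on a pass mark, and these cause trouble when a class of good samples routinely falls short. Counts of DNA segments carried by mobile elements come out low, for example, when a length minimum excludes the tiny ones. Likewise, standard kit extracts of coffee roots can amplify at A260/280 near 1.1, so rejecting them without a trial PCR creates needless repeats.

You are predigesting, however, which brings that ratio to roughly 1.8–2.0 in this material. Usable extracts should clear your limit, and you have set none for A260/230, which stays lower.

Keep the criterion and the booking. Three batches at two to three hours each fit comfortably into two days. On the third, dilute to 20 ng/µL and run 2 µL per 25 µL reaction.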